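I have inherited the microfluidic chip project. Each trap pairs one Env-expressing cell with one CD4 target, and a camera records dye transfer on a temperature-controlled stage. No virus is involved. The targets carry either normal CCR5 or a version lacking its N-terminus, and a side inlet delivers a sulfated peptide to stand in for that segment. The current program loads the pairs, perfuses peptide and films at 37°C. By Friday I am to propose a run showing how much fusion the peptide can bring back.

Trapping guarantees contact, but it won't speed up receptor assembly. The peptide binds quickly, whereas engagement of the shortened CCR5 seems to take hours and to need peptide already bound. At 37°C, Env probably inactivates in the meantime, so the existing program could read severalfold low. I need a period in which assembly proceeds and fusion cannot.

The valve timing matters most. It would be economical to park the pairs in plain medium and pulse in peptide just before heating, but the slow step would not advance while they waited. Peptide belongs in the loading medium and in every reservoir afterward.

First I'll find the warmest stage setting that prevents fusion for each receptor, with peptide included for the shortened one. I expect about 27°C for that and 18°C for normal CCR5. This means separate runs, because the shortened receptor engages poorly at 18°C.

Then I'll pair the cells in 200 μM peptide, hold for two hours at the arrest temperature, and heat to 37°C for two more with peptide still flowing. The normal reference gets its own hold, and a shortened-receptor channel without peptide gives the background.

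F will be fused cells divided by fused cells plus unfused targets touching an effector, so singly occupied traps drop out. Percent rescue is 100 × [F(shortened with peptide) − F(shortened alone)] / F(normal).

One channel will receive a saturating gp41 inhibitor just before heating. It should show essentially no dye transfer if the arrest held. I'll also run the old program and a late pulse, since the evidence for this timing rests on one wild-type Env, and ours may gain less if it already uses peptide well. I'll lengthen the hold until rescue levels off and measure surface CCR5 on both lines, as a twofold mismatch can matter. The proposal will describe the result as capacity under favorable conditions, which does not establish efficiency at body temperature.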